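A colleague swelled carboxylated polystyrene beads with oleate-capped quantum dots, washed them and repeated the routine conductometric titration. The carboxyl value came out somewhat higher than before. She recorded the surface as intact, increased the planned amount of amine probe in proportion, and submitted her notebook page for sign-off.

The higher value does not support her conclusion. These dots concentrate on the bead exterior, apparently masking carboxyls while contributing oleate groups that protons reach but probes cannot. Couplable sites could have fallen to around a third. Before sign-off, she should assay loaded and unloaded beads in parallel by attaching saturating N-APPA with EDC/sulfo-NHS, washing, and cleaving this reporter with TCEP. The bead-free supernatant's absorbance at 343 nm gives the released 2-thiopyridone concentration (ε = 8,000 M⁻¹cm⁻¹). Multiplying by volume and dividing by bead mass gives the most probe she can expect to attach.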